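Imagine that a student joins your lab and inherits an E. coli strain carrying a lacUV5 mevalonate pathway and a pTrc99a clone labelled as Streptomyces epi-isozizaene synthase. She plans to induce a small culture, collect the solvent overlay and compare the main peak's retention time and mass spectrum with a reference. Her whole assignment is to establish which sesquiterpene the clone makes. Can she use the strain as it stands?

Yes, she can. You'll remember that the synthase plasmid becomes a problem when we want high titre from a lacUV5-driven pathway. There, this enzyme gives about three times as much from pBbE7a in a host with T7 polymerase as it does from pTrc99a. But look at her assignment. She only has to identify the product, and trc makes enough epi-isozizaene for that. Recloning would cost her time and give her the same identification. So she should induce the strain she has, sample the overlay and run the GC-MS.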